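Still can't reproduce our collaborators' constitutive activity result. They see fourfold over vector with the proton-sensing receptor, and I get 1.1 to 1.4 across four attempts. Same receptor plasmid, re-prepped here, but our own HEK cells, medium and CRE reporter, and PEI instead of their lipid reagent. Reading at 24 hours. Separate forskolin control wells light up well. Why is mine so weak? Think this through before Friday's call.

My best bet is medium pH, since much of these receptors' apparent constitutive activity is proton activation. Forskolin shows only that your reporter works.

1. Their medium may be more acidic, through bicarbonate, CO2 or cell density. Hold cells near pH 7.8 after transfection, then compare receptor and vector for six hours at pH 6.5 to 7.8. A strong acid response would largely settle it.
2. Your expression may be lower. If the curve is flat, sequence your prep, check surface receptor, and try their lipid reagent and a 48-hour read.
3. Your cells or reporter may be less sensitive. Compare forskolin curves, and swap materials if they differ.

On Friday, ask for their medium formulation, CO2, seeding density, DNA amounts and final pH. Measure yours straight from the incubator, as it rises quickly in air.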